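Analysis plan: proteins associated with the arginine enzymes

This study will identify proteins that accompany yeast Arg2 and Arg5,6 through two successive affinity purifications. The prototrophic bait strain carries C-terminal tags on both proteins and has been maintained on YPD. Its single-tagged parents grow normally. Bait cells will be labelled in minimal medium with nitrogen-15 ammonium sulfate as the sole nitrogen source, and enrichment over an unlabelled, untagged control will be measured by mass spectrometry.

We will presume that the bait strain requires arginine until tested. These tags can jointly cause auxotrophy, although Arg5,6 cleavage should leave Arg2's kinase partner untagged. Evidence is limited to one background, and the failing pair can change with genotype.

Before labelling any genotype, we will spot washed untagged, single-tagged and double-tagged cells in tenfold dilutions on YPD and on minimal medium with and without 1 mM arginine. If only the double needs arginine, we will move or change a tag and retest. We will not supplement, because arginine would repress the pathway and dilute the label.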